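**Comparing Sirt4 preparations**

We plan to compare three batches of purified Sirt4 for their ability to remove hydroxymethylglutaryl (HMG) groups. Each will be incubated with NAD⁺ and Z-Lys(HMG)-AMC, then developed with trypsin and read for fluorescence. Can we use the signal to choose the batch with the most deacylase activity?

Yes. Sirt4's readouts disagree when nicotinamide release from HMG-CPS1 reactions is compared with deacylation by mass spectrometry. Here, trypsin frees the fluorophore only from deacylated lysine, and nicotinamide is never counted.

1. Incubate equal enzyme concentrations for equal times within the linear range, so batches are comparable.
2. Develop fully with trypsin, so all product contributes.
3. Subtract a no-NAD⁺ blank to remove background fluorescence.
4. Convert the signal with an AMC standard curve to obtain product concentration.

Choose the batch that forms the most product per minute per milligram.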